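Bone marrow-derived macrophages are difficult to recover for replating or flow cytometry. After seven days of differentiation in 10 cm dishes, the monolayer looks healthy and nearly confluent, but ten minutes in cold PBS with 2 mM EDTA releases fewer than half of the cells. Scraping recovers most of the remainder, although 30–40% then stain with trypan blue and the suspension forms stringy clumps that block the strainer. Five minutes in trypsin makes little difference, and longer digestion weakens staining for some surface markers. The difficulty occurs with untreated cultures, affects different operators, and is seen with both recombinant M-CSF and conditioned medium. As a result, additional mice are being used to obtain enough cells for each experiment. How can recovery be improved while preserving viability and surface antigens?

The likeliest cause is tissue-culture-treated plastic, which macrophages grip very tightly. Differentiate them in non-treated bacteriological Petri dishes instead. Rinse twice with calcium- and magnesium-free PBS, incubate in cold PBS with 2 to 5 mM EDTA for 10 to 15 minutes, then pipette across the surface.

If cells remain, use Accutase for 10 to 15 minutes at 37°C, checking your markers against EDTA-harvested cells. Temperature-responsive dishes are a costlier fallback for sensitive antigens.

The strings are DNA from damaged cells and should largely disappear without scraping. Otherwise, wash out the EDTA and add DNase I at 50 to 100 µg/mL in medium before straining. Collect into cold polypropylene tubes to limit reattachment.

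Splitting the next marrow prep between both plastics will confirm the improvement without extra mice.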